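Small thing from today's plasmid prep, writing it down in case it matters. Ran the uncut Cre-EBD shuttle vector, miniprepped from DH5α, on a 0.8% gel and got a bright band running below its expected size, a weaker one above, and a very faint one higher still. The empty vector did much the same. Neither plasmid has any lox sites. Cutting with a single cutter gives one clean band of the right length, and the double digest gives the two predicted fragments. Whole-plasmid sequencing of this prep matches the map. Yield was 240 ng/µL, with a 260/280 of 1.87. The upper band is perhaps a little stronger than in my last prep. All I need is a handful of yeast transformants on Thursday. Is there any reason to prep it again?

No, this prep is fine for Thursday. That is the normal pattern for uncut plasmid. The bright band is supercoiled DNA, which runs ahead of linear markers of the same size, the weaker one is most likely nicked circle, and the faint top one is probably a dimer. A little more nicking from one prep to the next is ordinary handling variation and won't matter to the yeast. Your digests and sequencing already confirm the construct.

Use 1 to 2 µL in a standard lithium acetate transformation, which should give you far more than a handful of colonies. Plate a tenth on one selective plate and the rest on another so that you have well separated ones to pick.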